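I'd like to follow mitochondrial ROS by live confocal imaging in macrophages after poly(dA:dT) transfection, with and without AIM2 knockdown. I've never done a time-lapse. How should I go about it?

I'd image MitoSOX alongside a death marker and analyze each cell only until it becomes permeable. AIM2 knockdown reduces pyroptosis, which could otherwise mimic or hide a ROS difference.

1. Seed control and AIM2 siRNA cells in a glass-bottom chamber slide, and confirm knockdown by western at 48 to 72 hours.
2. Warm the stage incubator to 37°C an hour ahead to limit drift, with humidity and 5% CO2.
3. Load 1 to 2.5 µM MitoSOX and 50 nM MitoTracker Deep Red for 20 minutes. Wash into phenol red-free medium containing about 50 nM SYTOX Green.
4. Save four or five fields per condition at 40x, using hardware autofocus, minimal laser power and identical settings.
5. Record a ten-minute baseline, add 1 µg/mL poly(dA:dT) complexed with Lipofectamine 2000, and image every five minutes for three to four hours. Include reagent-only wells and a 10 µM antimycin A positive control.
6. In Fiji, measure mitochondrial MitoSOX relative to each cell's baseline, excluding nuclei. Compare slopes, since oxidation is irreversible, across three independent experiments.

Stopping at SYTOX entry misses ROS made after gasdermin D pores open. To follow cells longer, try parallel wells with 5 mM glycine from an hour before transfection onward, which limits rupture but leaves pores active. Check that it protects with this trigger by LDH release, since SYTOX still enters.

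Do a practice run on untreated cells first. If they brighten more than a field imaged only at the end, the laser is generating signal, so lower the power or frame rate. If that persists, stain separate wells at hourly intervals and take snapshots instead.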